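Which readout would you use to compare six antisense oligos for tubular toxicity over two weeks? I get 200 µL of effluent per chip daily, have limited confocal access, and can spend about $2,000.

I'd use effluent KIM-1 by ELISA to track each chip over time, plus a final live/dead count. Some compounds kill tubule cells without raising KIM-1, even when the positive control does.

1. Run three chips per oligo at one matched, high concentration, plus vehicle and a positive control, ideally a known nephrotoxic oligo.
2. Collect daily, freeze aliquots at −80 °C, and assay baseline and days 5, 10 and 14. Those 96 samples in duplicate need three plates, roughly $1,500 to $1,800. Check the dilution first.
3. Spend the remainder on stains and LDH in fresh effluent, and take brightfield pictures. On day 14, count nuclei and dead cells in every chip with Hoechst and ethidium homodimer-1. Widefield fluorescence should do.
4. Rank by cell death and loss, then cumulative KIM-1 change from baseline relative to vehicle. Confirm exposure before calling any oligo nontoxic.

If your medium contains EGF, reduced EGF uptake is a good alternative, as it can flag toxic oligos that barely move KIM-1. Save confocal time for confirming the best and worst candidates.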